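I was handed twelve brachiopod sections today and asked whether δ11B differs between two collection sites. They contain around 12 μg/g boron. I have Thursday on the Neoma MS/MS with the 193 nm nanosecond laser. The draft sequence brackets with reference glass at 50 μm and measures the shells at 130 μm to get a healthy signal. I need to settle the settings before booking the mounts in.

Those wider shell spots would probably push δ11B upwards. Plasma loading and older instruments would lead me to expect a fall, but this setup goes the other way. I will find the smallest beam giving about 40 mV of 11B on 10^11 Ω amplifiers from the lowest-boron shell, then use it on the glass too, with identical fluence, repetition rate and mode. Even if calcite drills faster, I will keep diameters within 10 μm rather than equalise ablated mass. Evidence for the rise is limited, so I will check a reference carbonate at matched and wider diameters.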